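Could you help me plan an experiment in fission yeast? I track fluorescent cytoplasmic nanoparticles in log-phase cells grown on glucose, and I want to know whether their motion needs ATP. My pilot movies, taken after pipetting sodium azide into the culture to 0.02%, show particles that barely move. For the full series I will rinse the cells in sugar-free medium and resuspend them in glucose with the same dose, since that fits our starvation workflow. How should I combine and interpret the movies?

Most people would pool the movies by dose and credit the slowing to ATP loss. In budding yeast, however, direct addition slows particles about twice as much as azide given after a wash, possibly because it acidifies the cytosol more. That explanation is correlative and may not carry over to fission yeast, so test both routes side by side.

Split one culture. Dose one portion directly. Wash another five times in sugar-free medium, with spins of one to two minutes, and resuspend it in 2% glucose medium with 0.02% azide. Include untreated, starved and washed-then-refed cells at the same medium pH.

After 30 minutes, image every 0.5 seconds for a minute. Fit the slope K of the ensemble mean square displacement over ten lags, and report 1 − K(treated)/K(untreated) for each route. Also measure ATP with luciferase, cytosolic pH with calibrated pHluorin, and cell volume.

Finally, match the acidification with potassium sorbate and the shrinkage with NaCl, calibrating both in your species. If either reproduces the slowing while sparing ATP, you cannot claim ATP-driven motion.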